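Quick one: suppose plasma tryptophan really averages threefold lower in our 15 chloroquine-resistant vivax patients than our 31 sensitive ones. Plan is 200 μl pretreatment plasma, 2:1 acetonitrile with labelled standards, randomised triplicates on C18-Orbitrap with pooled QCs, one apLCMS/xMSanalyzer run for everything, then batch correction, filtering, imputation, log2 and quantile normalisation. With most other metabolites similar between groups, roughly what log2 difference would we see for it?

A threefold drop is −1.58 in log2, so I'm looking for any step that treats low and high tryptophan differently. In plasma, much of it is bound to albumin, but two volumes of acetonitrile denature the protein and release it. Some stays with the pellet and a little may oxidise, but similar fractional losses in both groups cancel in the ratio.

It is retained on C18 and ionises well. Some fragments in the source by losing ammonia, again in a roughly fixed proportion. Electrospray response could flatten at the higher concentration, but at tens of micromolar in plasma I'd expect only mild compression, which labelled tryptophan would reveal if it is among the standards. Even at a third of normal, the peak is far above the detection limit, so it should be aligned, survive filtering and need no imputation. Randomisation keeps batch correction from removing the group difference.

That leaves quantile normalisation, which replaces each intensity with a common value for its rank. If tryptophan were the top feature in every sample even after falling, the difference would vanish. It is a strong peak, but it shares the upper range with other amino acids, carnitines, lipids and background ions. A threefold fall should move it past many neighbours, and since those are mostly unchanged, its new rank maps back to about the right intensity.

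I'd expect a log2 difference of roughly −1.5, resistant relative to sensitive, close to the true −1.58 with perhaps slight compression.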